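Finished PCR product can grow by about one base during storage, even in the refrigerator. In the AGCU Y43CS Y-STR kit, a peak appears just to the right of the true allele and grows as the original shrinks. At the most susceptible loci, it reaches a fifth to a third of the allele's height within a week at 4°C. At room temperature, it replaces the allele in one to four days, leaving a single clean peak miscalled as off-ladder or a microvariant. Watch for this whenever Taq products wait unfrozen before sizing at single-base resolution, especially if a rerun disagrees with the first run.

The cause is Taq remaining active after cycling, so denaturing again before injection does not help. Taq likely adds a second untemplated base to already A-tailed fragments, although it could instead be finishing ordinary A-tailing. The remedy works either way.

1. **Stabilize the product straight after cycling.** Freeze it at −20°C, add EDTA to about 3 mM final, or add 30 µL formamide per 10 µL product. Each prevents the shift. Freezing holds for at least a week, and formamide for at least ten days at room temperature. EDTA at 1 mM only reduces it.

2. **If you design the primers, remove adenylation-promoting 5′ AT tails from the unlabeled primers at affected loci.** Adding this tail induces the shift, and removing it suppresses the shift for at least a day at room temperature. Still stabilize anything you store, because other 5′ ends also allow the shift and it reaches more loci with time.

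3. **Avoid excess Taq and long final extensions.** Both increase the longer peak, so lengthening the extension, the usual cure for split peaks, makes this one worse. Cutting Taq from 6 U to 1 U per 10 µL reduces the peak without eliminating it.

4. **Judge suspect stored product against a fresh run.** Complete conversion leaves no split peak to warn you. If sizes have shifted, use the fresh trace or reamplify.

Susceptibility differs between kits for unknown reasons. VeriFiler Plus shows no shift over ten days, refrigerated or at room temperature, although its longer amplicons lose signal within a week at room temperature. Other Taq-based sizing assays could be affected, so check yours before trusting unfrozen storage. Run one control PCR immediately, then rerun an untreated aliquot after your longest, warmest realistic storage beside one stabilized straight after cycling. If neither changes, your storage is adequate for this artifact. If only the untreated aliquot gains a longer peak, or you have not yet checked, stabilize every product you cannot run immediately.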